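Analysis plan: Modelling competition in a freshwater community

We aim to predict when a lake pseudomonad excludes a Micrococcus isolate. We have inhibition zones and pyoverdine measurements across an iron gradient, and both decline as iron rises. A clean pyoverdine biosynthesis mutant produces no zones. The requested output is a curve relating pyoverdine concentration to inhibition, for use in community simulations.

Fitting will wait until pyoverdine's effect is tested directly. Iron and the deletion could each remove another inhibitor tied to the same pathway, so even an excellent fit could describe the wrong molecule.

We will assay HPLC-checked pyoverdine across the measured concentrations on the original Micrococcus agar, including solvent and iron-saturated controls. We will also compare extracts from several low-iron media on that agar, looking for pyoverdine without activity. The model will use pyoverdine only if those doses reproduce the zones and activity purifies with it. Otherwise, it will use an unidentified, pathway-dependent inhibitor.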